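An input sized for a sensitive system can leave a less sensitive one apparently inert. In malaria parasites, the drug KAE609 allows detergent to release the cytosol. A dose sufficient for the standard marker can, for unknown reasons, leave other cytosolic proteins in the pellet, where they are mistaken for organelle contents. More drug can free them.

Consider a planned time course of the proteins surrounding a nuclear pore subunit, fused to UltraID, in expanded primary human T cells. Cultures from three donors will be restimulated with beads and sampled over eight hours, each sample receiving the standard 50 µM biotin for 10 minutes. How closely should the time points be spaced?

Spacing depends on how long labeling takes, and this duration was established in cell lines. They are the easily released marker, while T cells resemble the protein left behind. The pulse can yield nothing detectable in them, possibly because of competition for biotin, so a changing neighborhood would appear flat.

Here time must rise along with dose. Keep normal biotin-containing medium, and establish labeling at 500 µM for 16 hours against no-added-biotin and GFP-UltraID controls. Because that incubation would blur the time course, also pilot 500 µM for 2 hours. If the signal is clear, label separate cultures in four successive 2-hour windows, measuring total lysates too, since activation changes protein abundance.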